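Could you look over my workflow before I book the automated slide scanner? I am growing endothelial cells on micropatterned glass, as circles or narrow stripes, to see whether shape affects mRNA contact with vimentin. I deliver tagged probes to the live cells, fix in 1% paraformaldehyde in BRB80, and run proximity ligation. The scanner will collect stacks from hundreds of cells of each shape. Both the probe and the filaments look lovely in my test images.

Revisit the fixative before booking. Paraformaldehyde, even in BRB80, can suppress mRNA-vimentin ligation signal while leaving those images lovely. Your probes have already hybridized, so cater to vimentin: use cold methanol for 10 minutes, followed by cold acetone for 2. You should gain puncta and keep your probe fluorescence.

This has not been widely validated, so scan about 30 same-shaped cells prepared each way, then repeat. Compare puncta divided by probe volume, with untagged-probe and disrupted-filament controls for both. Adopt whichever gives more specific signal with RNA and filaments intact.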